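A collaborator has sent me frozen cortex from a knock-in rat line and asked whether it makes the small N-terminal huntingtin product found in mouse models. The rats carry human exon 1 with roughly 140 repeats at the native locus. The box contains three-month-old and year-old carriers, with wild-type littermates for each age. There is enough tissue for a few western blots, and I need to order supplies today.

The purchases that matter most are mEM48 and nitrocellulose. My instinct would be 1C2, given all those glutamines, but it can fail on exon 1-sized protein at endogenous abundance even when it stains sections well. mEM48 picks up the soluble and aggregated forms. PVDF could give me a second false negative by losing the fragment while longer huntingtin remains.

1. I will check that the rat allele preserves the mEM48 epitope, immediately after the proline-rich region of human exon 1.
2. I will request exon 1 transgenic mouse lysate with a similar repeat, expecting a much stronger signal from it. Young knock-in mouse cortex will provide a more realistic test of sensitivity.
3. I will rely on the younger rats for soluble protein, since in mice the signal moves into aggregates with age.
4. I will sonicate the cortex in RIPA containing protease inhibitors and load whole lysate on a 4-12% Tris-glycine gradient, with all controls on the same gel.
5. I will transfer to nitrocellulose without trimming off the stacking region, where aggregates lodge.
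6. I will begin with mEM48 at 1:50 and adjust against positive and wild-type samples, because stocks vary in strength.
7. I will look for a band level with the transgenic fragment, at about 50 kDa, nearly double its calculated mass. If I switch to Tris-acetate, it could run at about 100 kDa.
8. I will accept it only if wild types lack it. Any mouse lanes need their own wild-type control, because mouse IgG heavy chain also appears at 50 kDa.

I can call a matching band exon 1-sized, but that does not map its end or distinguish cleavage from incomplete splicing. Alleles encoding much longer proteins can yield the same band.

Reports from different groups are mixed, the membrane evidence is thin, and I am extrapolating from mice. I will compare the antibodies and membranes on one rat lysate before using the rest.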